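A neuroanatomist would naturally assume that every neuron takes a Nissl stain. Yet after a large spinal dose of a gene vector, some intensely expressing neurons do not, perhaps because their protein production is upset. A count based on the stain leaves them out.

A cytometrist likewise expects microglia, the brain's immune cells, to carry plenty of CD11b. When they develop without the actin regulator Arp2/3, some carry little, and the usual selection can reject them. The cause is unknown, but the shared pattern is that strongly affected cells lose their identification.

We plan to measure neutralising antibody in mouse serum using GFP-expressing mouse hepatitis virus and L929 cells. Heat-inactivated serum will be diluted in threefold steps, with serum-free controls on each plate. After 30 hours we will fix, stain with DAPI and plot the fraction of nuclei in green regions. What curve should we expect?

Notice that the process being measured can destroy the means of detecting it. When that happens, greater damage need not give a higher reading.

| Case | Marker | Cells missed |
|---|---|---|
| Neurons | Nissl stain | Some heavy expressers |
| Microglia | CD11b | Most altered subset |
| Serum assay | GFP | Dying fused cells |

Expect too low a reading where there is least antibody. The curve may flatten or even turn downward as serum is diluted, although the size of the error is unknown. Partial protection could look like none.

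GFP in this system peaks at roughly 20 to 24 hours, after which some syncytia persist as attached, non-fluorescent clusters that a green-only score calls uninfected. Identify them independently in the DAPI channel, checking cutoffs against uninfected wells. Plot syncytia, GFP area and cell number for every dilution. Because clustering cannot recover detached cells, also bring fixation forward to the peak or just before it.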